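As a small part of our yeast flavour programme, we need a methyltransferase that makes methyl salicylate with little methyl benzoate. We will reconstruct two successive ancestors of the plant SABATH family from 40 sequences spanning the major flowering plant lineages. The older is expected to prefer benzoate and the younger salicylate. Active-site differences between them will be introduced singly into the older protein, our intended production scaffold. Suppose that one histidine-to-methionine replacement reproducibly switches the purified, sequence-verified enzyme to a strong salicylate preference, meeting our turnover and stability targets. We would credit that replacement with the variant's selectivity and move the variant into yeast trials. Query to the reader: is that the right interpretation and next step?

Your measurement would compare two purified proteins that differ at one verified position, and your claim would be that this difference accounts for their selectivity. Those are very close together, so the useful test is whether anything could come between them.

Reconstruction uncertainty is the obvious candidate. Forty sequences spread across flowering plants may leave many ancestral positions ambiguous, and the replacement might behave differently in another plausible ancestor. That would matter if you were claiming to explain how salicylate preference evolved. Your scaffold, however, is a physical protein of known sequence, and the mutation's effect in it holds whether or not that protein ever existed in a plant. Likewise, dependence on neighbouring residues could limit transfer to other SABATH enzymes, but you will be using the very background you tested.

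A preference ratio can also mislead, because it can rise when an enzyme is simply damaged and loses one activity faster than the other. Meeting your turnover and stability targets rules out that unhelpful outcome. Reproducibility and sequence verification make a bad preparation or an unnoticed second mutation implausible. You need not establish whether methionine improves salicylate binding or disfavours benzoate to credit it with the switch.

The remaining gap lies between enzyme selectivity and what a culture produces. In yeast, the ester ratio will also reflect intracellular supplies of the two acids, while yield will depend on expression, methyl donor availability and product loss. None of this undermines the attribution, and these are exactly the things that yeast trials measure. Further ancestral variants or a reverse mutation in the younger protein would not settle them.

Yes, on the results you describe, I am confident that you can credit the histidine-to-methionine replacement with the selectivity switch in this scaffold. Move the variant into yeast trials as planned.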